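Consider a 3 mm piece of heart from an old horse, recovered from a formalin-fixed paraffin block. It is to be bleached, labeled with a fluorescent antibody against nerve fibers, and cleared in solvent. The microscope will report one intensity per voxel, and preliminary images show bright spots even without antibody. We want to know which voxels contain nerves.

A simple threshold would classify pigment as nerve, because each intensity is a sum, I = S + P + B, of specific signal, pigment emission, and other background.

Suppose copper leaves a fraction q of the pigment emission. Applied after staining, following thin-section custom, it also leaves only a fraction r of the label, probably by acting on bound fluorophores. Then I = rS + qP + B, and the signal-to-pigment ratio changes by r/q, which need not be a gain.

Applied first and washed out, copper meets no label. Since pigment suppression persists for weeks, we ideally obtain I = S + qP + B.

The procedure follows. Bleach, wash, and incubate for three hours in darkness in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5. Wash in PBS for one hour, another hour, and overnight before labeling.

This model rests on qualitative observations in human blocks, and other laboratories' findings differ. Test it by imaging pretreated and untreated pieces identically, estimating P + B from no-primary controls and S by subtraction. Background should fall while S holds.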